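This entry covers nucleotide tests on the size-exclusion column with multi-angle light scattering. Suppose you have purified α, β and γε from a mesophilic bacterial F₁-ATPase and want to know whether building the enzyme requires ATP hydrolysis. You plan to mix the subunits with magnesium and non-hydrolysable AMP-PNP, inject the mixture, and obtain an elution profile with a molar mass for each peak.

A peak's mass tells you what forms and survives with one particular nucleotide, and ATP substitutes are not interchangeable. In native mass spectra of reconstituted Acetobacterium woodii F₁, ATP, ADP and ATPγS give α₃β₃γε, while AMP-PNP gives nothing above α₂β₂γε. AMP-PNP alone would therefore wrongly suggest a need for hydrolysis. The cause is unknown and results differ between labs, so check whether the pattern holds for your enzyme on a column.

1. Prepare AMP-PNP, ADP and ATPγS reactions beside wild type with ATP and a no-nucleotide control. This comparison matters most, because it separates a need for hydrolysis from a peculiarity of one analogue.

2. Start with α, β and γε at 3:3:1, with 2 mM each of nucleotide and MgCl₂, for one hour at 4 °C. This recipe works for A. woodii.

3. Put each reaction's nucleotide and magnesium in its running buffer, because dilution can destabilize complexes. Keep all other settings identical so that runs are comparable.

4. Calculate the masses of γε with one, two and three αβ pairs, including tags, so that you can recognize partial assemblies.

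5. Inject the ATP control first. Confirm that the column preserves its rings and separates them from two-pair complexes. Otherwise, fix the preparation or separation, since a missing peak would mean nothing.

6. Assign the largest complex in every sample, because αβ dimers do not prove ring completion.

7. Compare with mass spectra if you have them, since weak complexes can survive chromatography yet nearly vanish from spectra.

If only AMP-PNP fails among the nucleotides, report an effect of that analogue under your conditions. For work needing rings without ATP, use ADP or ATPγS once you have verified three pairs.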